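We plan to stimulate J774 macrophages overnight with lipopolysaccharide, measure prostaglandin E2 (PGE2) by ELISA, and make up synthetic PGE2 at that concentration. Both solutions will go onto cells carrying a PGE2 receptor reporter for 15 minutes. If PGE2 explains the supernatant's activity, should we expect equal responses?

Not necessarily, because your match rests on a total attributed to one ingredient, and unnoticed contributors enlarge such totals. Scoring hydration as fluid drunk minus urine, for instance, counts stool water as water retained.

Here, other cyclooxygenase products may be counted as PGE2. Below saturation, your synthetic solution could then outperform the supernatant, tempting you to invent an inhibitor secreted by the macrophages.

PGE2 ELISAs can read notably high in activated macrophage medium, probably through cross-reaction, but experience differs among labs, so check yours. Have a paired, snap-frozen aliquot measured by liquid chromatography with tandem mass spectrometry, with 2–3 ng of deuterated PGE2-d4 added per mL before extraction. Treat the ELISA as a relative readout, and prepare your solution from the mass spectrometry value.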